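Biologists who deliver genes in fatty particles naturally assume that a gentle culture medium keeps their cells comfortable. In sensitive lines, however, delivery prompts many cells to destroy themselves and float out of view. A drug that blocks the self-destruction rescues much of the culture.

Growers of miniature mouse intestines meet something similar. They multiply the tissues by breaking them apart, and for unknown reasons the fresh pieces are harmed by a dose of an immune signal that rested pieces tolerate. In each case, preparing the cells changes how they behave.

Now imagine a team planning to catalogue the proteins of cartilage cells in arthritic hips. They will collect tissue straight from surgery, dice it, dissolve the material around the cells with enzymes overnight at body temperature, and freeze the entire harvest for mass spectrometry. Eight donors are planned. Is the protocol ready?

Like the broken intestines and the particle-laden cultures, these cells are alive throughout their ordeal, and they have all night to react. Stress proteins and cholesterol-making enzymes climb, and the team could easily blame arthritis.

A rest would only prolong the cells' absence from the hip. Nor is a drug the answer this time, because even in a quick digest with protein production blocked, existing proteins go on being destroyed.

The team should instead preserve the tissue chemically before digesting it, with 0.1% paraformaldehyde for two hours at 4°C. That is a fortieth of the strength usual in microscopy, and light enough that the washed cartilage still gives up its cells, with some 7,000 proteins measurable.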